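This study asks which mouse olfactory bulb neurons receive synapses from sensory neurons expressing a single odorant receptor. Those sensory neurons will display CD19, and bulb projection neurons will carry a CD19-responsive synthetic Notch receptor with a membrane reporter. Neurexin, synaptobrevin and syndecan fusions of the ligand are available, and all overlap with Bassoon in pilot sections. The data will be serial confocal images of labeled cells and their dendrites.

Ligand eligibility will be decided first, using known non-partners. Bassoon overlap will not count toward it, because a presynaptically enriched ligand, notably a neurexin fusion, can still label unconnected cells, probably at nonsynaptic contacts.

The primary measure will be the number of labeled mitral cells per bulb whose primary dendrite ends outside the donor glomeruli. We will confirm that such cells express the receptor and have processes near donor axons, so that the test can fail. Any ligand exceeding the count in littermates without the ligand driver will be excluded. Cells with ambiguous or multiple tufts will be tallied separately.

Synaptobrevin and syndecan are the preferred candidates. However, that preference rests on limited fly work, and results vary between laboratories, so both must pass here at every dose used.

For eligible ligands, we will compare yields with expected cell numbers and stain for receptor wherever cells are missing. We will report the fraction of bulbs showing each partner type. New connections will remain provisional pending paired recordings or electron microscopy.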